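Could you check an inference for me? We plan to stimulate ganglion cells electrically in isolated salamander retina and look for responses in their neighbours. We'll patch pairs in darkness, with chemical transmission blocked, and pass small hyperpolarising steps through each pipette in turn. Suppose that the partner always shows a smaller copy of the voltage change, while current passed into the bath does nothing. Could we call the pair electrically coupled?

You would be inferring a connection from a response in a cell you didn't drive. That is risky when a stimulus recruits so much tissue that it might change how readily cells fire. After optic nerve shocks, for example, brief excitation survives a gap-junction blocker that removes the later suppression. It may partly reflect altered intrinsic excitability, which neither a silent bath control nor missing antidromic spikes can exclude, so each phase needs testing.

That ambiguity, however, comes from massed stimulation. You are pushing a single cell away from threshold, and sending no volley along the nerve. With chemical synapses blocked, an attenuated hyperpolarisation passing in both directions is the textbook sign of an electrical connection. So yes, call the pair coupled, and report the partner's steady voltage change divided by the injected cell's, for each direction.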